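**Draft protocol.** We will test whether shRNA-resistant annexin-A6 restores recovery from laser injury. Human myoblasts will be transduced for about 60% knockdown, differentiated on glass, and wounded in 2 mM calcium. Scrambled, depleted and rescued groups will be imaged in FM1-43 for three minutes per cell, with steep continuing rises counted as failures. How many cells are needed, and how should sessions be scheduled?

**Comments.** Both answers depend on the endpoint, and this one observes only the start of recovery. A treatment can improve the start without securing the finish. Thawed stem cells, for example, can look healthy after a day and then decline, probably through delayed injury from fast cooling.

Here, a construct that only slowed dye entry could be declared a full rescue. Partial knockdown can leave about half the traces unclassifiable, probably because cells retain different amounts of protein, and a larger sample won't make those readable. Experience elsewhere is mixed, so check traces against fate in the first session. Build the schedule around whether each cell remains an hour later:

1. Confirm that depleted myoblasts fuse. Otherwise, move transduction to about eight hours after differentiation starts.
2. Use gridded glass, photographing and numbering targets and unwounded neighbours.
3. Record traces as repaired, unrepaired or undetermined.
4. Revisit each field at one hour, keeping the microscope for an hour beyond the last wound. Confirm that neighbours remain and attached targets are viable.
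5. Compare missing cells divided by all wounded cells, using about 100 per group across five independent experiments.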